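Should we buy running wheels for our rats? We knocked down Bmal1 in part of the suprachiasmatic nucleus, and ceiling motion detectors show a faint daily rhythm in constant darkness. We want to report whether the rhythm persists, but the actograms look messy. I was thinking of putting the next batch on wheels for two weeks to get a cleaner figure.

Keep the detectors, extend darkness to about four weeks, and treat wheels as a separate assay. Wheels give tidy records in healthy animals, but they need not sharpen a weakened clock. Mice lacking Bmal1 in vasopressin neurons usually retain a faint home-cage rhythm, yet most lose their running rhythm after 10–20 days in darkness. Your two weeks could end just before such a loss.

For each rat, run chi-square periodograms on the first and final weeks separately, since early cycles can make a whole record pass. Report the fraction rhythmic by week and device. Confirm that controls pass in those short windows and that knockdown rats still run enough to score. Period shifts in strongly rhythmic mutants can agree across devices, but persistence may not.

Findings vary between labs, rats may differ from mice, and wheels have not been shown to cause the loss. Check in your own animals by giving half of them wheels while recording motion from all of them.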